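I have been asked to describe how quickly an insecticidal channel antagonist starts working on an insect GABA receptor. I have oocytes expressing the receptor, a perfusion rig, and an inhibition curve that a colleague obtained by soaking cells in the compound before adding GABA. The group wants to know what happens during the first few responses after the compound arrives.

My first thought is to draw a gradual decline from 100% toward the level on that curve. But the soak hid first contact, and slow binding tells me nothing certain about direction. An allosteric antagonist can potentiate first. Lotilaner arriving with low GABA on unexposed Drosophila RDL lifts the first peak to roughly 130%, and only later peaks drop to about 70%. The evidence is too narrow to assume my compound does likewise, so I need a design that could show either outcome.

I will run a GABA curve and pick EC10 or below, leaving room for an increase. Every cell must be new to the drug, since I get only one first contact. After five 30-second control pulses a minute apart, I will deliver drug and GABA together for two to five more.

Above all, I must keep the pulses separate, or a rise and a fall could cancel. I will express each peak and end current as a percentage of its counterpart in the last control pulse. Fipronil should inhibit straight away, and a pure inactive enantiomer should stay within about 10% of baseline.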